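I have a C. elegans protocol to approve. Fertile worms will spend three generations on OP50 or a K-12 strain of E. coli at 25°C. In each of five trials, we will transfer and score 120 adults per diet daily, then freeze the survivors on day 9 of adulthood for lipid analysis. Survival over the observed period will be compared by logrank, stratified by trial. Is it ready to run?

The obvious worry is mistaking offspring for their mothers, but daily transfer leaves the larvae behind before they mature.

I pause longer over using one statistic for deaths at many ages. A total can conceal a change in one phase if it includes another phase that is unchanged or reversed. That happens in full lifespan comparisons on these foods: diet mostly alters mortality before about day 10, later deaths wash out the difference, and logrank can miss a 15% gain in mean lifespan. For that experiment I would prespecify an early-weighted Wilcoxon test.

But the later deaths have to be in the data to do any harm. Our survivors go into the freezer on day 9, so every recorded death falls within the period when diet acts. Nor are we claiming anything about whole lifespan.

I'll approve it as written, with survivors censored at harvest and the stratified logrank as the primary test.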